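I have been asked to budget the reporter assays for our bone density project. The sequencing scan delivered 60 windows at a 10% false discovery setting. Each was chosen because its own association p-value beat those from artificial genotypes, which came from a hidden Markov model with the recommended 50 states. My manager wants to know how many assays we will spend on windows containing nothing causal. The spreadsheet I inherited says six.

I can't defend six yet. With marginal scores, hidden Markov knockoffs can admit excess false windows, and neither 50 states nor dropping rare variants protects me. I need to test generator and score together, so I'll simulate hundreds of traits with known causes on our genotypes, rerun everything, and average the false fraction, counting empty selections as zero. I'd also rebuild the knockoffs sequentially, as fitted dosages plus shuffled residuals, predicting each variant from neighbors outside its cluster and their existing knockoffs. If that version calibrates, I'll budget for roughly a tenth of its list being false.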